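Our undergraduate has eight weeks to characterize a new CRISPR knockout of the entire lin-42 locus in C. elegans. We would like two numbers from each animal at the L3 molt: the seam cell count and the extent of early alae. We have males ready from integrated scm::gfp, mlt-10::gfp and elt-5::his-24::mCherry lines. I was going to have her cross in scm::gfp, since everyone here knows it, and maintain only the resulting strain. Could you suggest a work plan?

Paired cell counts and alae scores usually come from crossing a reporter into a mutant, counting fluorescent nuclei and then switching to DIC to inspect the cuticle. Every score therefore describes the mutation together with the array. In lin-42 nulls that can change the answer drastically. Early alae are nearly universal without a reporter, but expect almost none with scm::gfp and only a minority with mlt-10::gfp. Your student could wrongly conclude that the knockout barely affects alae timing.

1. Keep the unmarked knockout. Have her learn DIC scoring on it, recording alae as absent, partial or complete. This is the reference for everything else.

2. Start the elt-5 mCherry cross now, since that reporter seems to leave early alae largely intact. Make the scm::gfp strain as a backup for counting.

3. While the crosses proceed, have her follow single larvae through their molts and verify that vulval invagination coincides with the L3 molt in those that keep growing.

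4. Set up marked and unmarked knockouts on the same days, with eggs spread thinly on food, because starved animals also show weaker phenotypes. Early arrest takes about three quarters, so start at least 100 eggs to score 20.

5. Compare each marked strain with the reference by Fisher's exact test, for any alae and separately for complete alae. Twenty per genotype will catch a collapse. A final estimate near 50% needs about 100 to be within ten points. Normal seam counts or healthy wild-type carriers cannot substitute for this step.

6. Collect both measurements from one strain only if its reporter passes. Otherwise, count cells in marked animals and score alae in unmarked ones.

7. If she goes on to find rescue or suppression, repeat it without the reporter.

These expectations come from a single null allele and the mechanism is unknown, so even the mCherry line needs checking in your knockout.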